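An alteration meant to remove one function often removes another. A serine-to-alanine change in the enzyme phospholipase D1, intended to block activation by phosphate, reportedly leaves the enzyme inactive even at rest. Nobody knows why, but the mutant's silence makes the phosphate seem more essential than the experiment shows.

For the gene regulator YAP, the reason is known. A mutation chosen to block its partner TEAD affects association with a second partner, SRF, so mammary responses that don't need TEAD can vanish. Both experiments charge two losses to one account.

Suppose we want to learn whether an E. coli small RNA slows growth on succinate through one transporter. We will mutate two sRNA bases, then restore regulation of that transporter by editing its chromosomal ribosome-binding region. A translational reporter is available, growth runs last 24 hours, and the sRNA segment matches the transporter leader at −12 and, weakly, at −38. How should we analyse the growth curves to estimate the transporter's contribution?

Any estimate assumes that we know everything our mutation disconnects, yet a shared surface usually loses its several contacts together. The sRNA segment resembles YAP's surface, with the two leader sites as its partners. Because we are adding a function back, the bias runs opposite to YAP's. If repression requires both sites, the edited strain will remain unregulated, and we will underestimate the transporter's contribution.

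The curves can be interpreted only once the repair is shown to work. The same sRNA bases may bind one message twice, so compensation at a real top site can fail while wild-type repression persists. Scan the leader and early codons for all matches, then compensate them singly and together in the reporter. For each version, divide empty-vector activity by activity with each sRNA. Move the version that switches specificity into the chromosome, and compare how much mutant sRNA slows growth in the edited and unedited strains, each against its own empty-vector control, so that effects through other targets are not credited to the transporter.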